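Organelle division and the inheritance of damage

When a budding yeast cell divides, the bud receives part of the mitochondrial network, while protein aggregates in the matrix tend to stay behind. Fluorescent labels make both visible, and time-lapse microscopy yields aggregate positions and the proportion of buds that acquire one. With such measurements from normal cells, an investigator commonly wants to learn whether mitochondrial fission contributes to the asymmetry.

A fair test must remove fission while preserving tubular shape. Deleting DNM1 alone fails this requirement. Continued fusion creates nets that concentrate aggregates, so retention may appear normal or improved. This uneven distribution also defeats normalization by mitochondrial volume.

Delete DNM1 and then FZO1, an order that protects mitochondrial DNA, and compare this tubular strain with wild type. Include dnm1Δ as a shape control and dnm1Δ mgm1Δ, with its presumably discontinuous matrix, to probe residual clustering. Check shape and absence of fission at ten-second intervals.

Induce the reporter for about 90 minutes, then follow aggregate number, spread and location for at least as long. Score inheritance in 150–300 cells per strain, also matching initial counts. Assess diffusion using the encounter time x²/(2D), for spacing x and diffusion coefficient D within the organelle.

Delayed clustering with increased inheritance implicates remodeling as a whole, because fusion is missing too. Mgm1 loss additionally alters cristae. The evidence is limited to one model protein and background, so confirm the pattern with each new reporter.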